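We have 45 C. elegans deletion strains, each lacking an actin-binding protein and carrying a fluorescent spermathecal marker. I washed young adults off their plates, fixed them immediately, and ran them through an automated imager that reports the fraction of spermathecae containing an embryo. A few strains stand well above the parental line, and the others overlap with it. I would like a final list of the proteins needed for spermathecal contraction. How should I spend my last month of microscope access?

Most people would first image more wells to tighten the estimates. That may not help, because your animals were moving until fixation. A strain can have ordinary occupancy under those conditions yet fail most transits when held still, possibly because body wall contractions help empty a weak spermatheca.

Advance the high strains, and spend the month filming the others, beginning with paralogs and partners of your hits. Mount live young adults on 5% agarose with 0.05 µm polystyrene beads. Record the first ovulation by DIC at one frame per second until exit or for 30 minutes, counting unfinished transits as failures. Start with five animals per strain, extending to ten or more after any abnormality. Compare timings and failures (Fisher's exact test) with identically mounted parental worms, which should almost always succeed.

Remove a strain only if its movies also look normal, and list unfilmed strains as unresolved. Evidence for such misses is thin, and mounting sensitivity could also explain them, so describe any new hits as defective under immobilization.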